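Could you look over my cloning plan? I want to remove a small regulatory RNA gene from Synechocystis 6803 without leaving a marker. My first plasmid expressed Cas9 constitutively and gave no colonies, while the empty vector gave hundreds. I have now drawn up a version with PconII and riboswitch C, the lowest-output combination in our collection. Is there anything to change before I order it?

Empty plates like yours typically arise when Cas9 cuts before transformants establish. However, minimizing expression leaves too little to edit roughly twenty chromosome copies. PconII designs edit poorly, and C is leaky despite its weakness. Order Ptrc with its 5′ UTR and constant region, followed by riboswitch B and untagged Cas9, to get strong induction with little leak. Select without inducer, then plate on 0.25 mM theophylline. Few loci have been tested, so confirm heavy killing and edited survivors. Include PnrsB driving LVA-tagged MazF so that nickel selects for plasmid loss afterward.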